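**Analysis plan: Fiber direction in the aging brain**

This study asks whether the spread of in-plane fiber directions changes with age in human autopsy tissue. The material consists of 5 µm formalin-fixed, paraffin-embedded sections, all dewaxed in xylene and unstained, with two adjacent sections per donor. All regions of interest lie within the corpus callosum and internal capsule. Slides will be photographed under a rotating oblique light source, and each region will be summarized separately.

The slides will be measured as supplied, using computational scattered light imaging. Scanning before wax removal matters when gray matter orientations are needed, because those fall into noise in dewaxed, unstained tissue. Both regions here are white matter, which remains measurable after xylene, and all specimens share one preparation stage. No new sections are required.

After cleaning the glass, we will illuminate each section at about 45° and acquire 36 images at 10° increments. Exposure will be set on the dewaxed tissue and held constant across angles. Every image will be divided by a blurred, normalized diffuser image acquired at the corresponding angle.

For each pixel, peaks separated by approximately 180° will be paired, and orientation will be computed as (φ₁ + φ₂)/2, modulo 180°. Pixels with multiple pairs will be recorded as crossings. Quality control will require distinct peaks and agreement between adjacent sections.

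We will calculate circular variance on doubled orientation angles within each region, average it per donor, and relate it to age. Findings will describe oriented tissue structure, since the measurement is not specific to axons.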